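Blood flowing over collagen builds smaller clots when it contains GsMTx-4, a peptide that blocks force-sensitive channels. However, the peptide also inhibits P2X1, a platelet ATP receptor that helps clots grow. To avoid crediting both effects to force sensing, investigators block P2X1 in both groups before comparing them. In general, a drug's effect includes everything it touches that feeds the measurement.

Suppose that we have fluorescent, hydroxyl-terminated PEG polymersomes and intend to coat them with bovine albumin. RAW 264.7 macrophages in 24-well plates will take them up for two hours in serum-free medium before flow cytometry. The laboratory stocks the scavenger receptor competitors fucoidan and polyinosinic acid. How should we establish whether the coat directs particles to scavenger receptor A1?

Either competitor would identify a route by the signal lost on treatment, so any second action would enter the answer. Particle uptake here replaces clot size, and fucoidan, the usual choice, has a second action just as GsMTx-4 does. At saturation under these conditions, it increases uptake of bare polymersomes, regardless of surface chemistry. This opposes blockade, so the receptor may be underestimated or missed. Unlike P2X1, the process responsible is unidentified. We cannot switch it off and must measure it instead.

Prepare bare and coated particles, and test each on washed cells with vehicle and a fucoidan series reaching 2.5 mg/mL, given 30 minutes beforehand. Simply using a low dose may fail to block. For each replicate, divide background-subtracted median fluorescence with fucoidan by that with vehicle, and compare the coated ratio with the bare one. A fall against a rise supports recognition of the coat, while no change against a rise may be concealed blockade. Confirm the receptor's identity with knockdown or a blocking antibody.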